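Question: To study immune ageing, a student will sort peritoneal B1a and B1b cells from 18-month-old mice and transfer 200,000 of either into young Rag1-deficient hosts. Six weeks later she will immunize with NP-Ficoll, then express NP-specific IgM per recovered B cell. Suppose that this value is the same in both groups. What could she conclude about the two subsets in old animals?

Model answer: The cells are classified once, long before their output is measured, and the denominator lumps together whatever is present at the end. Whenever a population can change during such an interval, its output may be assigned to a cell type that has been partly replaced. A total count cannot reveal the replacement.

After B1 transfers, mice given B1a cells can later carry B1b cells too, whereas those given B1b cells largely keep their phenotype. The explanation may be loss of CD5 or faster growth of contaminants. Antibody from CD5-negative cells would then be booked to B1a cells, and she might wrongly decide that aged subsets are equally competent. Published experience is mixed, and she must test whether it applies to her old donors.

She therefore cannot yet conclude equivalence. She needs separate B1a and B1b counts from each host's lavage, paired with its serum. She should gate CD19-positive, IgM-high, IgD-low, CD43-positive, CD23-negative cells, divide them by CD5, and plot both counts by transfer group. If the sorted phenotypes persist, her comparison stands. If the B1a hosts are mixed, she should relate NP-specific IgM to each count. Titers that follow B1b numbers in both groups would suggest that CD5-negative cells drive the response, provided total B1 number does not predict them equally well.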